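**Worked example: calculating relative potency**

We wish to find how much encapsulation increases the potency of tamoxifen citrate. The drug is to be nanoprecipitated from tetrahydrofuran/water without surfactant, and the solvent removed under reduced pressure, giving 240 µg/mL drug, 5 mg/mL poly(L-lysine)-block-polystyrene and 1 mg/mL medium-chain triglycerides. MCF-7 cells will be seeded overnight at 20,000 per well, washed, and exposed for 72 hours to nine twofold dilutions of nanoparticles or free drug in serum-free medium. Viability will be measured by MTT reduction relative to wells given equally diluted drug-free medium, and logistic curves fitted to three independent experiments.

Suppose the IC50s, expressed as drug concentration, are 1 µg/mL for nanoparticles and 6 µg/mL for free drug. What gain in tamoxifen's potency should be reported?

MTT reduction reflects the metabolic activity of the surviving cells, so it registers harm from every ingredient in a formulation. These particles have a poly(L-lysine) surface, and polycations damage cell membranes, especially without serum proteins to mask their charge.

Is there enough polymer to matter? The polymer-to-drug mass ratio is 5,000/240, or about 21. At the nanoparticle IC50, cells therefore receive about 21 µg/mL of copolymer. Only part of that is polylysine, but polylysine can be toxic at roughly a few to tens of µg/mL, and this exposure lasts 72 hours. The carrier could account for much of the killing, and neither the free-drug wells nor the medium controls contain it.

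The IC50 ratio is 6/1 = 6, but it describes the whole formulation's cytotoxicity, and **no gain in tamoxifen's potency can be reported from these data**. Test drug-free particles at matching dilutions, both alone and mixed with free tamoxifen. A sixfold gain could be credited to encapsulation if the empty particles proved harmless at these doses and left the free drug's IC50 unchanged.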